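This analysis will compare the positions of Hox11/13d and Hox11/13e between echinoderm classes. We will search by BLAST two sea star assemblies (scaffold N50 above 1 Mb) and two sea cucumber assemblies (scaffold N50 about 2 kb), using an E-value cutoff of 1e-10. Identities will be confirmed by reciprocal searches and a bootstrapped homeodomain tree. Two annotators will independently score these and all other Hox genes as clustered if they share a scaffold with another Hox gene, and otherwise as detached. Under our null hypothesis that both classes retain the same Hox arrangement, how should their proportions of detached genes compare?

If both classes retain the same arrangement, we might expect similar proportions of detached genes, and read an excess in sea cucumbers as evidence that genes have left the cluster.

That reading requires scaffolds long enough to hold two neighbouring Hox genes. Echinoderm Hox clusters span roughly half a megabase or more, with homeoboxes typically tens of kilobases apart. Megabase sea star scaffolds can carry much or all of a cluster, whereas a 2 kb sea cucumber scaffold will often not hold one complete gene. Even an intact sea cucumber cluster would therefore be scored as almost entirely detached. Reciprocal searches and the tree establish identity only, and both annotators would record the same artefact.

Under the null hypothesis, we thus expect close to 100% detached genes in sea cucumbers and few in sea stars, a difference that says nothing about rearrangement. Genes on short scaffolds must be scored as unresolved, and comparing the positions of Hox11/13d and Hox11/13e will require sea cucumber assemblies with megabase contiguity.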